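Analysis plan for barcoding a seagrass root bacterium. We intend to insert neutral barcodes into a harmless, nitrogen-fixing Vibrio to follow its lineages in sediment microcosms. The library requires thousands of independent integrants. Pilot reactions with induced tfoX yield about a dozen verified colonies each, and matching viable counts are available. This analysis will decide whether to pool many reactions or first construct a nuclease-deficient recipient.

Colonies arise only when cells import and integrate DNA, which requires both TfoX and a second regulator, QstR. Sparse colonies may therefore reflect scarce QstR, which removing a nuclease would leave uncorrected.

We will first transform replicate cultures carrying empty vector, tfoX or co-expressed tfoX and qstR, holding donor constant. We will divide integrants by viable cells and compare the logarithms. A substantial increase will favor co-expression for library construction. Gains around 100-fold are possible in weak recipients, but support is narrow, so our own measured frequency will set the reaction count.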